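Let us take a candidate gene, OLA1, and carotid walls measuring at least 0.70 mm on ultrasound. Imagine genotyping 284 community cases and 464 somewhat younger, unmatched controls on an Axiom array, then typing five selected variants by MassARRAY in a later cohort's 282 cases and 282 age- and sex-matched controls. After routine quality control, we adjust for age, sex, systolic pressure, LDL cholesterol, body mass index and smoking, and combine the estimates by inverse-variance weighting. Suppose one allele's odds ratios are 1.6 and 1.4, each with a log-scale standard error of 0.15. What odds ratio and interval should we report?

Inverse-variance weighting works on the logarithms of the odds ratios, giving each study a weight equal to one divided by its squared standard error. In its fixed-effect form, it assumes that both studies estimate the same underlying association. Our log odds ratios are 0.470 and 0.336, and because both standard errors are 0.15, they receive equal weight.

Before averaging, we should ask whether the studies can reasonably be combined, since they differ in cohort, matching and genotyping platform. Pooling would mislead us if it concealed effects in opposite directions or of very different sizes. Here the estimates differ by 0.134 on the log scale, and the standard error of that difference is 0.15 times the square root of two, or 0.212. The gap is therefore only 0.63 standard errors, giving a Cochran's Q of about 0.40 on one degree of freedom (P about 0.53) and an I-squared of zero. Two studies cannot exclude modest heterogeneity, but sampling alone would produce a gap at least this large about half the time. We have also adjusted both for the same covariates, including age, and both platforms should call the same genotypes after quality control. A conventional random-effects calculation would estimate zero between-study variance and return the same answer, so we can go ahead and pool.

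The mean log odds ratio is 0.403, and its standard error is 0.15 divided by the square root of two, or 0.106. Adding and subtracting 1.96 standard errors gives limits of 0.195 and 0.611, which we exponentiate to return to the odds scale.

We report a pooled adjusted odds ratio of 1.50, with a 95% confidence interval of 1.22 to 1.84, alongside the individual estimates of 1.6 (1.19 to 2.15) and 1.4 (1.04 to 1.88). The allele is associated with about 50% higher odds of a carotid wall measuring at least 0.70 mm.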